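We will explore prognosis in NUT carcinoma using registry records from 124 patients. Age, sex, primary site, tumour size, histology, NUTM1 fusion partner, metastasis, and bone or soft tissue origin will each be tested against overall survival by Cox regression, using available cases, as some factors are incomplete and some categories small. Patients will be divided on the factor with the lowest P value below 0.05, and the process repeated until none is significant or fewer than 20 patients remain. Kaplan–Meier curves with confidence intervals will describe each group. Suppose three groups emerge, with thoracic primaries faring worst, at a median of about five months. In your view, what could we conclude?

I picture a tumour growing in the chest, where it can enlarge unnoticed before compromising airways or great vessels. One in the nose or neck may announce itself sooner and be easier to remove or irradiate. When the survival clock starts, the thoracic tumour is therefore probably further along. That could explain much of the gap, but it would leave site useful for prognosis at diagnosis. It only limits claims about intrinsic aggressiveness.

Then I follow the patient through biopsy, the wait for NUT testing, and referral. Someone who dies within weeks may never reach the registry, making recorded survival optimistic. To create a false thoracic disadvantage, however, the registry would have to preferentially miss early nonthoracic deaths or thoracic survivors on a large scale. Missing rapid thoracic deaths seems likelier, and would narrow the gap.

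I also wonder how firmly that patient belongs to a group. Repeatedly choosing the smallest P value among eight factors, with different patients missing from each test, exaggerates separation and can favour the better recorded factors. That matters most for later splits and small categories, and much less for a large, clinically plausible difference by site.

I would conclude that the registry suggests three prognostic groups, with thoracic primaries marking a particularly poor outlook and about half of those patients dying within five months. That is a sound exploratory finding. The division between the other two groups is more provisional, and the confidence intervals ignore how the groups were selected, so I would want independent validation before using the tree as a clinical classification.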